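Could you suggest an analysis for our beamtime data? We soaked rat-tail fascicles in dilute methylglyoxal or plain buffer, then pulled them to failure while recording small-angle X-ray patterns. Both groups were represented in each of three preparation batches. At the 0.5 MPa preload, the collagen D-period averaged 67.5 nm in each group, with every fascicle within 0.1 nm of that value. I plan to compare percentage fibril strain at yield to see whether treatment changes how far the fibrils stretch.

A hasty strain comparison can mistake fibrils that start shorter for fibrils that reach a longer period. That happens when treatment lowers the period at preload, D₀. Strong methylglyoxal treatment can remove 1–2 nm, which rivals the 2–2.5 nm that a native fibril extends before yield. Your groups both start at 67.5 nm, with very little scatter, so ordinary strain is adequate and your plan can go ahead.

Locate yield on each tissue stress–strain curve with one rule, such as a 0.2% strain offset, and read D from the matching pattern. Inspect that peak, because peaks broaden after yield and may split in treated tissue. Fit two Gaussians if it has split.

Calculate fibril strain as 100 × (D_yield − D₀)/D₀, using each fascicle's own D₀. Compare the groups with preparation batch as a factor, and report the difference with a confidence interval. Give the starting periods too, so readers can see that both sets of percentages share a reference.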